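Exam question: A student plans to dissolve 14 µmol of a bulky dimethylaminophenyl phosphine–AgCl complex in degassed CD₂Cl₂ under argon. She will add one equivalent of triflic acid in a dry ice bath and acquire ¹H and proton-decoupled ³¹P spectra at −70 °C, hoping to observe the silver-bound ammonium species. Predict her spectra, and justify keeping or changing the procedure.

Model answer: Oxidation of the phosphine can be dismissed, since air is excluded. More important is that a rapidly exchanging metal meets an acid whose conjugate base hardly coordinates. A coordinated donor is protected from protons only while its metal stays put. If the metal can depart as a solid, and nothing stabilises it in solution, precipitation keeps drawing the equilibrium towards the protonated donor.

The donor in this case is phosphorus and the solid is AgCl. For this complex, cooling does not prevent the loss. She should expect a precipitate, a ³¹P singlet, and a P–H doublet near 6.6 ppm in the proton spectrum, split by about 480 Hz. These belong to the phosphonium salt and tell her nothing about her target. HBF₄, though untested, would probably behave similarly.

She should instead add 3.5 µL of 4 M HCl in dioxane, keeping everything cold. Chloride coordination, which might seem a side reaction to avoid, is apparently what saves the Ag–P bond. The product is best described as an ammonium/P–AgCl₂⁻ zwitterion, an assignment that relies on computed NMR parameters. She can then expect N–H near 10 ppm and a new ³¹P signal about 12 ppm upfield of the starting complex. That signal may be featureless at −70 °C, so she should raise the probe to −60 and then −50 °C to reveal a broad Ag–P doublet of around 485 Hz, and go no warmer, to avoid slow decomposition.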